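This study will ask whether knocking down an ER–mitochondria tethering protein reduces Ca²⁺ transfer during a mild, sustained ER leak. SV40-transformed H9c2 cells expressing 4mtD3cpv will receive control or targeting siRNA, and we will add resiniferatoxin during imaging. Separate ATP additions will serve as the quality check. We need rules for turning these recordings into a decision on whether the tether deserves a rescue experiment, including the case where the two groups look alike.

Two flat 4mtD3cpv traces will not count as evidence that the tether is dispensable. In this line, that probe can report ATP yet show nothing during a slow leak that raises the mito-R-GECO1 signal. A difference between groups could therefore go unseen.

The primary recordings will use mito-R-GECO1 on sister coverslips. For each cell we will calculate ΔF/F₀ = (F − F₀)/F₀, where F is background-subtracted fluorescence and F₀ is its mean before addition. Within each siRNA group, we will subtract the time-matched vehicle response and then compare groups over a window fixed in advance. An ER sensor will check that release is comparable.

The red probe's extra response is probably due to greater sensitivity, but pH could contribute. Both groups will therefore have a matrix pH control. A rise seen only in red will count as Ca²⁺ if pH cannot account for it or uniporter blockade abolishes it.

Resting levels will be compared with 4mtD3cpv, because raw red brightness depends on expression. We will proceed to rescue if knockdown reduces the validated response despite comparable ER release.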